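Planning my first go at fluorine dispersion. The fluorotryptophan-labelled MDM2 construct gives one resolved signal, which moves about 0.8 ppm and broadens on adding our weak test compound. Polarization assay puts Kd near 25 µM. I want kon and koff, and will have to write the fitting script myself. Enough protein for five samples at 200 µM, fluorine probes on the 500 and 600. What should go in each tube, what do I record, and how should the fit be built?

I would use 0, 20, 60, 130 and 1000 µM compound, giving roughly 0, 9, 25, 50 and 97% occupancy. Match DMSO throughout, include 10% D2O and check solubility at the top concentration. The end tubes supply the limiting shifts and reveal exchange unrelated to binding.

At both fields, calibrate temperature and fluorine pulses, then record a 1D spectrum and constant-time CPMG with the carrier on the peak. Start with a 20 ms relaxation period, about 15 frequencies from 100 to 4000 Hz within probe limits, a zero-delay reference and three duplicates. Try the 20 µM tube first, shortening the period if less than a quarter of the signal survives.

Calculate R2eff as ln(I0/I)/T and fit by propagating the two-state Bloch-McConnell equations, since your shift difference, about 2400 and 2800 rad/s, may be comparable to kex. Get free ligand from the binding quadratic and set kex to koff plus kon times free ligand. Share koff, Kd and the ppm difference globally, allowing separate free and bound R2 values at each field. Keep them separate even for a small ligand, because any motion within the complex can raise the bound R2, and an equal-R2 fit at low occupancy may then overestimate Kd. Test on simulated data and bootstrap the errors.

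Expect koff to be better determined than kon, because 200 µM protein constrains Kd only loosely, so remeasure Kd in the NMR buffer. If the curves don't level off, add R1rho or fit the 1D lineshapes.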